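A target can seem unresponsive simply because a barrier keeps the agent away. In electron microscopy, antibodies carrying gold particles mark exposed proteins well but may barely mark those within dense kidney matrix, probably because they cannot squeeze in. An extra linking antibody helps. Sparse signal can therefore reflect access as much as abundance.

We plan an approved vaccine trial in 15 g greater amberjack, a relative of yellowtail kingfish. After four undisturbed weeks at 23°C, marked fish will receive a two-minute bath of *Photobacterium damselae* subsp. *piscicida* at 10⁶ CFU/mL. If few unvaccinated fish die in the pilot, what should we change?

This agent also faces an intact covering, and poor passage would shrink its effect.

| Microscopy | Fish trial |
|---|---|
| Gold-bearing antibody | Bacterium |
| Dense matrix | Skin and mucus |
| Protein seems scarce | Controls seem resistant, hiding any vaccine benefit |

**What is known:** In intact kingfish, short baths give low, irregular mortality even at 10⁷ CFU/mL. Limited evidence shows that a small tail cut makes it dose-dependent. Marked kingfish groups can share tanks, because uninjured fish rarely acquire the infection from others.

**What to try:** For amberjack, poor entry is only a suspicion. With approval for wounding, compare intact fish against fish given a 1–2 mm tail cut under anesthesia just before bathing, across 10⁴–10⁷ CFU/mL. Include cut, sterile-bath fish in shared and separate water to test for spread. If mortality climbs with dose only after cutting, adopt the cut and the concentration giving 60–80% mortality.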